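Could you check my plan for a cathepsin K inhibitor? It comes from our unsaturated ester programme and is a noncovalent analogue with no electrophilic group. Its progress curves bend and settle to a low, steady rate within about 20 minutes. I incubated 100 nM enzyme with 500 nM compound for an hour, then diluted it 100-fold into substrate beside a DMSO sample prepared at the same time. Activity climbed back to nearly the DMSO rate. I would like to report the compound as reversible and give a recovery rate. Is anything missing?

Traces like yours arise because dilution lowers the free inhibitor concentration, so the complex dissociates and the released enzyme turns over substrate. The bend reflects how quickly the new equilibrium is reached, and the final slope shows how much activity returns.

That return can mislead when a compound carries a mild Michael acceptor. Such a compound may suppress the enzyme within minutes but need hours to bond permanently. You would then compare preincubations of about 1 and 12 hours, each with an equally aged control, before calling it reversible.

Your analogue has no electrophile, so there is no slow Michael addition to wait for. An hour covers its binding, and your control is already the right age. Go ahead as planned.

Fit product against time to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where vᵢ and vₛ are the initial and final rates and k is the recovery rate constant. Divide vₛ by the DMSO rate to obtain the fraction recovered. Report reversible inhibition, giving that fraction, k and the one-hour preincubation.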